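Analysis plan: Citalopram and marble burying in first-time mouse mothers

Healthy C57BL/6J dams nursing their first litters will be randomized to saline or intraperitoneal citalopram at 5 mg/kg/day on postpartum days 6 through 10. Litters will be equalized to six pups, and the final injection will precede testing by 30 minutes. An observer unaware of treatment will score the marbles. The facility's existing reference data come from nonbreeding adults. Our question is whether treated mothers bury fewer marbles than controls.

The primary outcome will be burying during pup separation. Leaving families together would hold controls near one marble in 20, regardless of cage familiarity, and make a null result uninterpretable.

Pups will therefore remain warm in a separate room, beyond hearing, for a fixed interval. Each dam will spend 30 minutes on 5 cm of sawdust before receiving 20 marbles. Those at least two-thirds covered after 20 minutes will count as buried.

Facility reference data will determine neither baseline nor effect size, because this regimen can nearly eliminate burying in separated dams without altering it in nulliparous females. As that evidence is narrow, we will first measure untreated dams with and without litters. Our target difference will not exceed the gap between those means, and each arm will contain approximately 16 × (SD / target difference)² dams for 80% power.

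We will report the treatment difference with a 95% confidence interval, interpreting it only if saline counts clearly exceed pups-present counts. Rotarod and activity comparisons between the two arms will assess sedation.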